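How can a hole appear in every view and still not exist? Conventional optical scans of the eye register only one polarization of light. Collagen alters polarization, so intact tissue can look like a gap, slice after slice, because every slice is blind in the same way.

Or take a network trained to measure dye mixtures using sums of pure-dye signals. It passes tests built from more such sums, yet can misjudge real mixtures, probably by relying on fine spectral differences that they do not reproduce. In each case the check repeats the flaw it ought to expose.

Exercise.

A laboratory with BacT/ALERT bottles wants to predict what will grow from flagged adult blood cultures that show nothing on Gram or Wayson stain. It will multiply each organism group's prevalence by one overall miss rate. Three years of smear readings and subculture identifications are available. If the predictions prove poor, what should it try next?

Solution. The predicted cultures have passed through two similar examinations. Such a pair lets through whatever exploits their common weakness, however rare it was initially. The stains correspond to the eye slices, since both depend on seeing cells in a small sample. Subculture corresponds to the real mixture, a test from outside. One overall rate merely reproduces the usual ranking and would understate any group that both smears tend to miss.

Which group must be learned by observation. With BACTEC bottles, on evidence from one centre, yeasts make up roughly half the double misses, chiefly Candida albicans. Suspect this here, and test it. For each group, count those seen on Gram (G), only on Wayson (W) and on neither (M). Find the rescue rate, W/(W+M), and double-miss rate, M/(G+W+M). Multiply prevalence by that group's own double-miss rate, then rescale the products to sum to one.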